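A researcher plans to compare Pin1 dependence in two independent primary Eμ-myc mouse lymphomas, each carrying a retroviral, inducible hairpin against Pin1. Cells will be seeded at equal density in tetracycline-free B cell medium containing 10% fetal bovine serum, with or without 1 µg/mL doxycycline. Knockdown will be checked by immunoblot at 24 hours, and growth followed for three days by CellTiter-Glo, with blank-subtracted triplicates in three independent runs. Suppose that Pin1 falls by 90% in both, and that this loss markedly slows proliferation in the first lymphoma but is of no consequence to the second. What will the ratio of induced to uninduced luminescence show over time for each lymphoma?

Let's start with what we are dividing. Luminescence reports ATP, roughly cell number times ATP per cell, so each lymphoma's own growth rate and brightness are accounted for by its uninduced control. Suppose, as a rough illustration, that controls double every 16 hours and dependent cells slow to 32 hours once Pin1 is depleted at about day one. We then lose 0.75 doublings daily, giving ratios near 1, 0.6 and 0.35 on days one, two and three.

Now we ask whether anything runs out. Three days at that rate gives about a 20-fold expansion. Starting at 50,000 cells per mL, we finish near a million, which is ordinarily within both the medium's capacity and the assay's range. Starting at ten times that density, controls would plateau and the slowed cells could catch up. Nothing indicates such heavy seeding, and continued exponential growth of the control signal would rule it out. The inducer should also last, since 1 µg/mL remains sufficient for typical systems even after a couple of half-lives.

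Could doxycycline itself depress the second lymphoma's signal? It can inhibit mitochondrial translation, but marked growth effects usually require several µg/mL or more. To halve the ratio, it would have to remove one of roughly four and a half doublings, or halve ATP per cell. A small dip is much more plausible at this dose. Modest changes in cell size would likewise shift the numbers without hiding a marked growth defect.

We therefore expect both ratios to start at about 1. The first lymphoma's ratio should change little during the first day and then fall progressively, perhaps to roughly 0.3 to 0.5 by day three, depending on the severity of the slowing. The second should stay near 1 throughout, despite equally good knockdown.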